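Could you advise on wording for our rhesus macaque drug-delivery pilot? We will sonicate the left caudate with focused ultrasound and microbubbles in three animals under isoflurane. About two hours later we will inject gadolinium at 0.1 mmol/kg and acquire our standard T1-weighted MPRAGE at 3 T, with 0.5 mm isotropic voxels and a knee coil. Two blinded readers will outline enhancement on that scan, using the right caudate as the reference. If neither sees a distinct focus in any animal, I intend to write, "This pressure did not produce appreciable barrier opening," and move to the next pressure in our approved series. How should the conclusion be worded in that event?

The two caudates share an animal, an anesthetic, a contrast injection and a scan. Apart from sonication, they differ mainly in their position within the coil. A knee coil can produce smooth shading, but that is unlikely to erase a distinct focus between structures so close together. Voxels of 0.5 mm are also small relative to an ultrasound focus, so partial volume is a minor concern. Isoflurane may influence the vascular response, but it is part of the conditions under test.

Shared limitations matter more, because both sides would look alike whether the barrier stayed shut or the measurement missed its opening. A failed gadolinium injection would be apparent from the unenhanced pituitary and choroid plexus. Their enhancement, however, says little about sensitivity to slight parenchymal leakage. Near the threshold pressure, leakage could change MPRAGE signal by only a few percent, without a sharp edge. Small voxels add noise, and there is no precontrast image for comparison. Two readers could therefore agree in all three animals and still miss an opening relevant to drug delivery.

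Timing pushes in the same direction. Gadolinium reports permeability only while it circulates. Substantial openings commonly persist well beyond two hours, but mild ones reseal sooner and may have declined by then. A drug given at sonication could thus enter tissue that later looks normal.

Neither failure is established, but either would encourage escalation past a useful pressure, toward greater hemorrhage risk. The assumption so far is that an invisible opening must be a slight or resealed one. Yet visibility also depends on the sequence. MPRAGE produces strong gray-white contrast, within which enhancing caudate can resemble neighboring tissue, and it leaves enhancing vessels to compete for attention. T1-SPACE, a 3D turbo spin echo, darkens flowing blood while stationary tissue containing gadolinium stays bright.

Those principles suggest an advantage without giving its size. It took experiment to find that an opening easily overlooked on MPRAGE can be plain on SPACE, and that a delay of about two hours still allows this. Earlier injection is therefore not the first thing to change. Support is limited and laboratories do not all agree, so the benefit needs checking on your scanner.

If MPRAGE alone is negative, write, "Opening was not established on MPRAGE, a sequence that may conceal caudate leakage." Acquire T1-SPACE after the same injection, with TR 700 ms and TE about 6.4 ms, and escalate only if it too shows no focus. Compare the two scans, alternating their order between animals because enhancement changes with time.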